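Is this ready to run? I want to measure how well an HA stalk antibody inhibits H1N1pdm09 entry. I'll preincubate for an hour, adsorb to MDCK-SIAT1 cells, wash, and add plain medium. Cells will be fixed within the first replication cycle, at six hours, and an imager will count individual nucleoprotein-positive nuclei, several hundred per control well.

Best answer: Counting noise is the usual worry, but several hundred cells per control well is ample for a titration.

What catches my eye is that the inhibitor is removed before the readout develops. That understates potency when the signal depends on later rounds of growth which the inhibitor could have suppressed. In assays counting multicellular foci, leaving a stalk antibody out of the overlay can raise its EC50 about tenfold, probably because spread goes unchecked.

Your signal contains no later rounds, though. Each positive nucleus at six hours reflects entry by the original inoculum, so blocked spread has nothing to contribute. Run it as written, keeping the preincubation and the plain medium. Fit percent inhibition against log concentration, and report a single-cycle entry EC50.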